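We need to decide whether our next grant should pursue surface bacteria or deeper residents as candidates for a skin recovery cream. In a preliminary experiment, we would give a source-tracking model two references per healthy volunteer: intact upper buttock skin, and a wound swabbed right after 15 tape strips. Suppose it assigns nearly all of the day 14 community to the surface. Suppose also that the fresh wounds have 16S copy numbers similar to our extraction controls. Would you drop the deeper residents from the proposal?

A swab can describe a community only when its bacterial DNA rises above background. Your wound reference would fail that test, so the model could favor the surface simply because it had no real deep profile to match.

Fifteen strips can remove all detectable signal at this site, as the outer layers contribute most of what swabs collect. Whether few bacteria live beneath them or swabs miss those that do is unsettled.

Rebuild the reference before choosing candidates. Labs disagree on where the signal ends, so run qPCR on separate patches at 0, 5, 10, 15 and 30 strips in three to five volunteers, including swab, tape and extraction blanks. Use the deepest level that dependably beats the blanks. If that is 10, collect references at 0, 5 and 10 strips and keep 15 for the wounds, each on its own patch. Then refit the model within each person, remembering that resemblance alone doesn't prove origin.

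Keep the deeper residents in the proposal until you have that comparison.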